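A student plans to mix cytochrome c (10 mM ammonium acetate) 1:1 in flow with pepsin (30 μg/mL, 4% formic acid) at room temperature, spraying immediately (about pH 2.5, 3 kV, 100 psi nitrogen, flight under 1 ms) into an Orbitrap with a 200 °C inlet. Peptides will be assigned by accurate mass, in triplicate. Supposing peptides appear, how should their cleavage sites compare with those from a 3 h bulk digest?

Cleavage positions are set mainly by how the substrate fits pepsin's active site. Pepsin has broad specificity but favours bonds next to bulky hydrophobic residues, particularly phenylalanine and leucine. At about pH 2.5 it is active, and cytochrome c is substantially unfolded, so much the same bonds are accessible in droplets and in bulk. Spraying may change the rate of digestion, but it gives little reason for the enzyme's preferences to change.

Could the acid and the 200 °C inlet produce peptides without the enzyme? Hot dilute formic acid does cleave proteins, mainly at aspartate, but this takes roughly minutes to hours. Passage through the inlet takes milliseconds or less, and evaporation keeps the droplets well below the wall temperature. Acid hydrolysis should therefore contribute too little to alter the pattern.

The main difference will be the extent of digestion. Brief contact samples the most susceptible bonds first, whereas three hours allows cleavage at slower sites and further trimming of the early products. The peptide lists and intensities can therefore differ even when the underlying specificity is identical.

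The sprayed sample should show largely the same peptic cleavage sites as the bulk digest, most likely a subset dominated by the preferred hydrophobic sites, with more missed cleavages, longer overlapping peptides and possibly some remaining intact protein.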